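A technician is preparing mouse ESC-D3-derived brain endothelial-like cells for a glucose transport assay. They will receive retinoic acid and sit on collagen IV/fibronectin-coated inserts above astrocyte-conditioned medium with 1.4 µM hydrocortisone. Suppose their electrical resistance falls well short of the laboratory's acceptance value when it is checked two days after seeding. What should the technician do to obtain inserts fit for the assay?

Most people would discard the plate and differentiate again, but a new batch would read low on day 2 as well. Unlike many human iPSC models, these cells tighten over a week, for reasons still unknown. Resistance remains below half its final level on day 3 and settles near 400 Ω·cm² around day 7. Keep the coating, which gives about twice the resistance of laminin-511, and feed daily with 10 µM retinoic acid present. Investigate retinoic acid, coating and seeding if readings flatten below 300 Ω·cm². Otherwise, assay on the plateau, on day 7 or 8.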